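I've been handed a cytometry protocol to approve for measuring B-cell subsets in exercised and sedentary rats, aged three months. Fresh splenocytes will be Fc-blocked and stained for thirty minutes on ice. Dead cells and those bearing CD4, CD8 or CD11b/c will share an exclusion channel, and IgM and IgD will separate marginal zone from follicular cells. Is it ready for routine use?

The exclusion channel lets single markers decide what never gets counted, and the list looks inherited from mouse work. A marker that is exclusive in one setting can catch additional populations in the next. Primers regarded as specific for one diatom genus also amplify another in Arctic seawater, and the intruder is tallied under the wrong name.

Here B cells would be filed among unwanted T cells. We'd underestimate the marginal zone share and examine mainly its CD4-low members, with nothing odd in the final plots.

So it isn't ready. Most rat marginal zone B cells have surface CD4, nearly half about as much as T cells, whereas follicular cells stay unstained. The gate could lose half or more of the subset. I'll substitute CD3 for CD4, then test each exclusion antibody separately on unseparated splenocytes. Any that stains the IgM-high, IgD-low cells or the follicular cells comes out.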